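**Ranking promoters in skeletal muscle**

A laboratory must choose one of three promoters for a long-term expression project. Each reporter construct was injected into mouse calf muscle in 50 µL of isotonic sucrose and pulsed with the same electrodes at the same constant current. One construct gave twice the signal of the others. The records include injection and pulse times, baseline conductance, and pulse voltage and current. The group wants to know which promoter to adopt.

Compare the injection-to-pulse delays before ranking anything, because one minute of waiting can by itself halve expression. Equal currents do not guarantee equal fields. Sucrose strengthens the field by reducing conductance, and that reduction shrinks by nearly half in a minute and disappears within five.

For each muscle, calculate G_pulse = I/V and estimate the relative field as G_baseline/G_pulse. If delays or fields differ between constructs, repeat the comparison, arming the stimulator beforehand and pulsing directly after every injection. The time course is too poorly established to correct the existing signals by calculation.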